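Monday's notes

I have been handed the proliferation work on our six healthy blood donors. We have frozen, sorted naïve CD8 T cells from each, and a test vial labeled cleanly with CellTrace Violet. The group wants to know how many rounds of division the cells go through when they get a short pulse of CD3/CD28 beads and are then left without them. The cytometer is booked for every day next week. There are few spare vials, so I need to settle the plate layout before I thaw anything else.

I should put IL-2 into the post-wash cultures along with the antibodies that block it. My instinct was to use antibodies alone, since each donor will secrete a different amount. But the deprived cells would die, and I would be reading the plateau from a handful of late events.

Won't the IL-2 keep them cycling? The dose is about triple what the antibodies can neutralize. Yet with CD25 blocked, it improves survival while leaving division and the decline of Myc essentially unchanged. Weak signaling through the beta and gamma chains might explain that, though it is unproven. I cannot assume the same result if I omit the CD25 antibody.

My schedule will be as follows.

1. I will stimulate the labeled cells for 42 hours with one bead per cell and 100 U/mL IL-2.
2. I will take out the beads, wash twice, and count a baseline.
3. My main wells will get 5 µg/mL MQ1-17H12 anti-IL-2, 1 µg/mL basiliximab, and 31.6 U/mL recombinant human IL-2 in complete medium.
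4. I will also plate antibodies-only wells to test for extra division, and plain-medium wells to see what the cells' own IL-2 does.
5. On four consecutive days I will collect absolute live counts, N_i, for each generation i, and stain a portion for Myc.
6. I will compute C_i = N_i/2^i, follow survival as ΣC_i over baseline, and take the peak of Σ(i × C_i)/ΣC_i as the burst size.

Only one laboratory's experience supports these amounts, so a spare vial goes to a pilot. I want more late cohorts with IL-2 than with antibodies alone, similar Myc loss, and overlapping means wherever both are countable. If division rises, I will cut the dose.

Should donors differ in survival only in plain medium, I will check supernatant IL-2 and surface CD25 before calling the difference intrinsic.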